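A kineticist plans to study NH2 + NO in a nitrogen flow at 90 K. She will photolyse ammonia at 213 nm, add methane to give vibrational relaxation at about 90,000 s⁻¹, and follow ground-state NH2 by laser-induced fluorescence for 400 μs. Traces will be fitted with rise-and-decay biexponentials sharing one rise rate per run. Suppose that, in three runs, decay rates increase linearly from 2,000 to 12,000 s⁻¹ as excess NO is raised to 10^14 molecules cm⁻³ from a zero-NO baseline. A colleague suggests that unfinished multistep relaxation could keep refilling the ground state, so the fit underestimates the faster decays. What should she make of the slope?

Refilling would bias the decays if a substantial excited population survived on the timescale of the reaction. Here relaxation at 90,000 s⁻¹ has a time constant of about 11 μs, whereas even the fastest decay has one of about 83 μs, which is 7.5 times longer. A cascade of two or three steps at similar rates would be largely complete by roughly 60–70 μs, leaving about four lifetimes of the fastest decay within the 400 μs record.

The biexponential already accounts for filling of the ground state. Extra steps would mainly alter the shape of the early rise, with little effect on the fitted decay. If relaxation were limiting the faster decays, the plot would also flatten at high NO, yet it is linear in all three runs. The colleague's effect is therefore too small to change the interpretation.

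The 2,000 s⁻¹ intercept represents NO-independent losses such as diffusion. She should take the slope, (12,000 − 2,000)/10¹⁴, as the rate coefficient for NH2 + NO at 90 K: about 1.0 × 10⁻¹⁰ cm³ molecule⁻¹ s⁻¹.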